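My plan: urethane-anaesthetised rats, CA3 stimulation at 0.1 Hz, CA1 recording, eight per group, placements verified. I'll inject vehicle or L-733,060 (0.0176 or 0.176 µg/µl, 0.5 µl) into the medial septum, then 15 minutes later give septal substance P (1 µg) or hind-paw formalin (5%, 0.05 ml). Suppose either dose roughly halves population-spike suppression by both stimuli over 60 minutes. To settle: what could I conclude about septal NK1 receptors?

Your two stimuli answer different questions. The substance P arm shows whether the antagonist opposes an NK1 agonist at that site, while the formalin arm asks whether noxious input recruits those receptors through endogenous peptide release.

The main alternative is that L-733,060 simply depresses septal neurons and blunts any response, since compounds of this class can block ion channels at micromolar concentrations. Your solutions are roughly 40 and 400 µM in the needle, but the lower dose is only about 20 pmol, and dilution and tissue binding over 15 minutes should reduce its free concentration considerably. To explain your result, nonspecific depression would have to halve the responses at that dose and then grow no stronger with ten times more drug. That is unlikely, whereas a plateau is what you would expect from a saturated receptor carrying part of the response. Stable spikes before the second treatment would add some reassurance, and the much less active enantiomer, L-733,061, would test it directly if needed.

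Spread is a smaller concern. A 0.5 µl injection can reach the adjoining diagonal band or lateral septum, but verified placements and a full effect at the lower dose favour action close to the tip.

You could reasonably conclude that NK1 receptors in the medial septal region contribute to the suppression of CA1 population spikes by both substance P and formalin, implying that noxious input engages endogenous tachykinin signalling there under urethane. The lower dose appears to be near maximal already. The remaining suppression may involve other transmitters or pathways, so halving it does not mean that NK1 receptors carry exactly half, and the experiment does not identify the septal cell type or establish an effect on pain behaviour.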